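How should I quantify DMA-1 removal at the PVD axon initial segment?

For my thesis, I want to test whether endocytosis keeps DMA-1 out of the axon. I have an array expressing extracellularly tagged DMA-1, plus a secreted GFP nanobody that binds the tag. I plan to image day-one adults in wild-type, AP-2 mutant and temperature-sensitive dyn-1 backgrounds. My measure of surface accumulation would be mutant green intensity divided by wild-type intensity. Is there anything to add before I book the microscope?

Best answer: That ratio could hide the defect you want to find. AP-2 loss lowers this reporter's overall green signal and its puncta in the initial segment. The probable explanation is that nanobody rides in with DMA-1 and builds an internal pool that provides most of the light. Lifelong AP-2 loss might alternatively reduce expression, surface delivery or nanobody supply, and some puncta could be surface clusters. I would revise the plan as follows.

1. Replace the array with an endogenous tag, since overexpression itself sends DMA-1 into the axon.

2. Put a red tag on the cytoplasmic side. Red alone marks biosynthetic receptor, while red with green marks receptor that has reached the surface, wherever it is now.

3. Find out where the green is, as this matters most for interpretation. Image wild type, AP-2 mutants and animals without the extracellular tag at identical settings, with RAB-7 in a third color. Sum punctate and diffuse green separately. If much of it is endosomal, brightness cannot stand for surface abundance, and even RAB-7-negative green may be internal.

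4. Compare red intensity, retention in the cell body and nanobody secretion. If mutants make or deliver less receptor or nanobody, you cannot attribute dimming to uptake. If those measures hold steady, selective loss of endosomal green supports reduced uptake.

5. Hold dyn-1 and wild-type animals at 32°C for 4 hours. This block clears directly tagged DMA-1 puncta from the initial segment, whereas dendritic vesicles show no obvious decline after 5 hours at 30°C. The evidence is largely qualitative and the difference is unexplained, so count the regions separately. Loss supports an endocytic origin, but persistence doesn't exclude it. If puncta remain, verify the block, then examine their colors, endosome markers and response to AP-2 loss.

For claims about current surface accumulation, use extracellular pHluorin in an accessible preparation and measure what a brief pulse of impermeant acid quenches.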